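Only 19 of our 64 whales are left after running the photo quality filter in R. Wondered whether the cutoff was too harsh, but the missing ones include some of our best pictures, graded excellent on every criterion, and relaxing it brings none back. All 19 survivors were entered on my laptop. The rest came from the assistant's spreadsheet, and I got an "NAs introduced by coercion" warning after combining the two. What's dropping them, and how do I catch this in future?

Most likely the assistant's quality scores became NA when R converted them to numbers. Comparing NA with any cutoff gives NA, and both filter() and subset() silently drop those rows, which is why relaxing it changes nothing.

Reimport the assistant's file as text, using col_types = "text" in read_excel() or colClasses = "character" in read.csv(). Then, substituting your own names, run x <- assistant$quality followed by unique(x[is.na(suppressWarnings(as.numeric(x)))]). Do this for every column feeding the filter, since one NA criterion makes a summed score NA too. It will show exactly which entries won't convert.

If you see words or codes such as "excellent" or "Q3", translate them with an explicit lookup table, confirming with the assistant which end of the scale is best. If you see decimal commas such as "2,5", use readr::parse_double() with locale = readr::locale(decimal_mark = ","). If the values look like ordinary numbers, suspect nonbreaking spaces and clean them with stringr::str_trim(). If everything converts, compare names() in the two files. With mismatched headers, bind_rows() creates separate columns padded with NA, and the warning may have come from another field.

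Make the repair before combining, and rerun from the raw files, because the converted column has lost the original entries. Don't replace the NAs with zero or add na.rm = TRUE to the sum, since both give wrong scores. With the cutoff fully relaxed, you should get all 64 whales back.

In future, keep a source column and put stopifnot(!anyNA(dat$quality)) just before the filter. Printing table(dat$source, dat$quality, useNA = "ifany") will also expose missing values or different scales at a glance, and options(warn = 2) during import turns that warning into an error. A shared entry template with dropdown scores prevents most of this. Remember to rerun anything you calculated from the 19.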